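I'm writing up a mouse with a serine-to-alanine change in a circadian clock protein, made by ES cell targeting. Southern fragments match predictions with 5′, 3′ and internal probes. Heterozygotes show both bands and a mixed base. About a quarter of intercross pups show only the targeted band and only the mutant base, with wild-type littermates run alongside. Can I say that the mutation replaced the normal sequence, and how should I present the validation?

Yes, you can. Correct fragment sizes can mislead when the evidence comes only from heterozygotes. In those animals, the untargeted chromosome supplies a normal band and base, masking any normal copy retained through a large tandem duplication on the targeted chromosome.

Your intercross pups with only the targeted band and mutant base settle that question. Both their chromosomes carry the engineered allele, so a retained normal copy would have appeared in their blots and traces. It is absent, and you need no additional dosage assay, null cross or genome sequencing to exclude it.

Present the work in the usual way:

1. Draw the normal locus, targeting vector and final allele. Mark the homology arms, mutation, restriction sites, probes and any remaining cassette or recombinase site.
2. List the predicted fragment sizes for each probe, and show wild-type, heterozygous and homozygous lanes together with size markers. Explain that the external probes support correct recombination on each side, while the internal probe checks for additional insertions of the sequence it covers.
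3. Show sequencing traces for all three genotypes, with the altered codon marked.
4. Give the actual number of pups of each genotype and their age at typing, and compare the counts with the expected 1:2:1 ratio.
5. Record the ES cell line, strain background, breeding generation and routine genotyping conditions so that others can maintain the mice.

A suitable statement would be: "Southern analysis confirmed correct targeting, and homozygotes lacked the wild-type fragment and base, demonstrating replacement of the normal sequence."

That claim concerns the DNA. If you also want to say that the protein is made at normal levels, measure it in homozygotes and wild-type littermates collected at matching circadian times. The replacement claim is ready to submit with the data you have.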